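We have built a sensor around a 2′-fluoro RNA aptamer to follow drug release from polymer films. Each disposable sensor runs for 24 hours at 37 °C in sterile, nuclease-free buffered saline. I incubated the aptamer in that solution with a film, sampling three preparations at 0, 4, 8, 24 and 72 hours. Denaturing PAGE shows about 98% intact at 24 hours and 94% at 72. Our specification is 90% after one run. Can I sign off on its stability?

Time courses like this arise as strand cleavage moves material out of the full-length band. In serum, nucleases drive that loss, and their activity varies so much between people that a fixed threshold in one sample is unreliable. Several sera and a clinically validated comparator are then needed. Your sensor operates in the same nuclease-free buffer you tested, so that source of variation is absent and your specification applies directly.

Normalize each unsaturated, background-corrected band to its starting value. Calculate the mean and confidence interval at 24 hours, and sign off if the lower limit exceeds 90%. The 72-hour result already suggests a comfortable margin.

If the report needs a rate, fitting exp(−kt) gives approximately 0.0009 per hour. Such a small loss is near the precision of gel densitometry, so state only that the half-life exceeds 72 hours. Record the buffer composition and temperature, and perform your usual calibration check before and after a run to confirm that the sensor still responds.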